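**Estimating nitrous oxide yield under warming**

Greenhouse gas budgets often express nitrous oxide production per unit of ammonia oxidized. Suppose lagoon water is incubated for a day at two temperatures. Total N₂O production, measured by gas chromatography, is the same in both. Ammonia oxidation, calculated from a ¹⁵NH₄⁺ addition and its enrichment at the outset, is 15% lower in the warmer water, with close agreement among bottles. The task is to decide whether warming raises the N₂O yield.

Simple division suggests a yield nearly a fifth higher, but all of that increase comes from the denominator, which has not been shown to change. Microbes and grazers continually return unlabeled nitrogen to the ammonium pool, lowering its ¹⁵N fraction, F. A rate based on initial F is scaled by approximately mean F / initial F, and the yield is inflated by the reciprocal. Faster recycling in warm water could thus account for the whole result.

Agreement among bottles says nothing about an error common to them all. Nor is curvature a dependable warning, because accumulation looks almost linear even when F falls by half. The oxidation rate must be secured first.

1. Establish two series at each temperature. One receives labeled ammonium and unlabeled nitrite, and the other receives the reverse. Keep additions equal, such as 1 µM each in nutrient-rich water.
2. Sample at the start and about three more times for the concentration and labeling of both nitrite and nitrate. Destroy nitrite with sulfamic acid before measuring nitrate.
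3. Wherever feasible, follow F in the ammonium-labeled series, and divide the rate of product ¹⁵N accumulation by F averaged over time.
4. In the nitrite-labeled series, find nitrite's mean ¹⁵N fraction, f, for each interval Δt. Nitrite oxidation is R = Δ[¹⁵NO₃⁻] / (f × Δt), and ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f) × R. This estimate is independent of ammonium labeling, although it may be insensitive when nitrite turns over very slowly.
5. Balance nitrite's ¹⁵N loss against nitrate's gain, as additional sources or sinks of nitrite would violate the equations. Where ammonium is subsaturating or varies with treatment, examine first-order constants too.
6. Compare the temperature response from the two series. A discrepancy that differs between temperatures indicates unequal bias. Then divide N₂O production by the corrected or independent oxidation rate.

A higher yield is supported only if it remains after this procedure. With initial F alone, label the yields as apparent and explain that warming may have changed either oxidation or tracer dilution.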